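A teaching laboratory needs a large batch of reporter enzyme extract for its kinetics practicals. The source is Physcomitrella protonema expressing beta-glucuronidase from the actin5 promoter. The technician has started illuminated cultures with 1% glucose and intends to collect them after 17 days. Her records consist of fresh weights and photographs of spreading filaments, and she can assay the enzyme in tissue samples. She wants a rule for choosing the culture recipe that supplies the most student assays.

The detail that matters is the long exposure to glucose in moss that already has light. Its cost follows from how an extract is obtained.

Let C be enzyme per gram of fresh tissue, W the harvested fresh weight, and q the enzyme needed per assay. Ignoring extraction losses, the number of assays is N = C × W / q. A supplement therefore helps only if its fold change in C multiplied by its fold change in W exceeds one.

Under actin5, 1% glucose can lower C roughly tenfold or more in a fortnight. Breaking even would take at least ten times the tissue, but W barely changes. Sucrose at 1% can also empty the tissue of product, despite a normal first week. Auxin can raise C enough to outweigh reduced growth. Sugars and auxin all induce caulonemal filaments, so filament abundance cannot predict N.

The technician should restart in sugar-free Knop medium, with and without 10 µM 1-naphthaleneacetic acid, and calculate N from triplicates sampled through day 17. Because the sugar evidence involves just one protein, she should include matched glucose cultures to check this reporter.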